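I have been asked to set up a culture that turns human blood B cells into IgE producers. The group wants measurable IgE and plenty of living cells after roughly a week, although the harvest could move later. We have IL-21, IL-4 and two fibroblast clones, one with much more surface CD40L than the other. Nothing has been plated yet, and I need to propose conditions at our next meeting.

My instinct is to use the stronger clone with generous IL-4, but that could cost me many of the cells. On CD40L feeders with IL-21, IL-4 can reduce survival and expansion at just 1 ng/mL, especially when CD40L expression is high. For numbers alone I would leave it out. Since IgE switching requires it, I need to limit the damage.

I will therefore start with the weaker clone and use lots of it, around 4,000 feeders per 1,000 B cells in 96-well plates. Feeder number and expression per cell are separate variables, and skimping on weak feeders could lose half my yield. I will supply 10 ng/mL IL-21, titrate IL-4 upwards from 0.1 ng/mL at seeding, and replace only IL-21 afterwards.

To test this choice, I will cross both clones with two densities and with IL-4 absent or present, using several donors and randomised replicate wells. The wells without IL-4 tell me what I am paying for IgE. At harvest I need absolute live B-cell counts, viability and secreted IgE.

For each response, I will code factors as −1 and +1 and retain the supported main effects and interactions. With A for IL-4 and B for expression, the core model is y = b0 + b1·A + b2·B + b12·A·B. The strong-minus-weak difference is 2(b2 + b12·A), and a negative b12 means the signals work against each other. I will also plot every well, coloured by level, and compare clones within each IL-4 condition.

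Next comes a three-level Box–Behnken design with squared terms to refine the influential doses, followed by confirmation in fresh donors.

I should mention that this guidance rests on very few feeder clones, without B-cell receptor stimulation, and that "weak" is relative. If harvest moves to days 11–14, I will compare again, because strong feeders may catch up or lead on IgE.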